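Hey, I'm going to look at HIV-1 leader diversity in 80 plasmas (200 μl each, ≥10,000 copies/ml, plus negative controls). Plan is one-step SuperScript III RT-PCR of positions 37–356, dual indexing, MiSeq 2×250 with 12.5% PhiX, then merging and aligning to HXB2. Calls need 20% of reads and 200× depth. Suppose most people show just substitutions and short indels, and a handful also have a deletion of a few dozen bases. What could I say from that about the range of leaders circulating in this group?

You could say that the common leader variants in this group differ mostly by substitutions and short indels, with a minority of people also carrying a substantially shortened form. You could map the conserved and variable positions and report the fraction of people with each change.

I did wonder whether the longer deletions could come from reverse transcriptase skipping across the leader's hairpins. However, each plasma aliquot contains at least 2,000 RNA copies, so even with extraction losses you should be sampling roughly hundreds of templates. A single skip would contribute far less than 20% of the reads, and trimming a few dozen bases from a 320-base product gives only a modest amplification advantage. Skipping would have to recur at the same junction in many molecules, and because these hairpins are largely conserved, you would then expect to see it across many samples. Abundant deletions confined to a handful of people are much better explained by their viruses. Your overlapping reads also span the whole amplicon, so the junctions are read directly.

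I would therefore report the deletions with their coordinates, read fractions and the structural elements they affect. Your description applies to variants making up at least a fifth of a person's reads, in the sequence between the primers. It establishes that these leaders circulate in plasma RNA, while their ability to support replication is a separate question.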